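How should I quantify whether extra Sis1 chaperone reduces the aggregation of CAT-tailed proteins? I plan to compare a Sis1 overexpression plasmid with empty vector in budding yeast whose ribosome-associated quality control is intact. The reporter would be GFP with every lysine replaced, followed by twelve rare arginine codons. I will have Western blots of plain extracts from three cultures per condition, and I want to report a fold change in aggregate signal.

Establish an aggregate signal in the empty-vector cells before attempting a fold change, preferably with a different reporter. Your GFP gains CAT tails but shows no aggregates in plain extracts, so Sis1 would have nothing measurable to reduce.

Try a Protein A ZZ domain with three N-terminal HA tags, followed by a hammerhead ribozyme and in-frame GFP, with no intervening stop. Change every lysine to arginine using yeast-preferred codons, and keep the junctions lysine-free. This gives an aggregate-like smear, although the evidence is limited and rests on gel migration. Copy the whole design, since nobody knows whether the protein, tags or stall trigger make the difference.

Clear at 1,000 g for five minutes, because aggregates pellet at 16,000 g. Boil in SDS and blot up to the wells. Run lysine-containing and stop-before-stall versions alongside, in wild-type and rqc2Δ cells. An ordinary stalling reporter in ltn1Δ cells checks extraction and transfer.

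Start the Sis1 comparison only once you have a smear near the wells that disappears without RQC2, and quantify that region.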